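Locating mouse pancreatic tumours on CT with delayed Fenestra LC contrast

Although Fenestra LC is a liver contrast agent, it accumulates in spontaneous mouse pancreatic tumours. On cone-beam CT 24 hours after intravenous injection, the tumour is patchily bright. Once excised, it ranges from as dim as kidney to as bright as liver. At one hour after injection, vessels show but the tumour outline is unclear, so an early scan can lead you to discard a useful agent. Scan the next day instead. Without contrast, the tumour blends into neighbouring organs, even with extra projections.

The following procedure is workable for radiotherapy planning.

1. Inject Fenestra LC intravenously about 24 hours before scanning, trying the supplier's dose first.
2. Scan with settings such as 60 kV, 0.8 mA and 1440 projections, which deliver roughly 6 cGy.
3. Look for an unevenly enhanced mass. Liver and spleen also brighten, so distinguish them by shape and position.
4. Include the mass's dim regions when contouring, because a brightness threshold could omit tumour.
5. Check the remaining contrast before reinjecting. The tumour can remain detectable for at least six days, by which time contrast is strongest at its border.

To verify radiation targeting, stain for γH2A.X one hour after 4 Gy. The tumour should be positive and the spared kidney negative. Include adjacent duodenum, which can also be irradiated.

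Why the tumour retains the agent is unknown. It may bind directly, or it may collect in leakier or macrophage-rich regions or entrapped non-malignant pancreas. Do not assume that fibrotic, poorly perfused regions enhance, or that everything bright is cancer.

This uptake holds for primary tumours in KPC mice on SARRP cone-beam CT. Before relying on it for transplanted tumours, metastases or other lipid agents, scan a few mice with confirmed tumours before and 24 hours after injection, then scan the excised tumour beside liver, kidney and adjacent tissue. Proceed if enhancement matches the tumour and separates it from its surroundings.

For a cheaper, less invasive, same-day outline, inject 250 µl of iohexol intraperitoneally and scan at about eight minutes. This reveals borders that unenhanced scans miss, but needs prior ultrasound to identify the mass. Contrast is already fading by 30 to 60 minutes, so inject before every session. On these minutes-long scans, 150 µl of intravenous iohexol gives no tumour contrast.

Fenestra LC is not known to locate tumours more accurately, so intraperitoneal iohexol remains a sound choice for outlining. To enhance the tumour itself, default to injecting Fenestra LC the day before scanning and contouring the whole mass.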